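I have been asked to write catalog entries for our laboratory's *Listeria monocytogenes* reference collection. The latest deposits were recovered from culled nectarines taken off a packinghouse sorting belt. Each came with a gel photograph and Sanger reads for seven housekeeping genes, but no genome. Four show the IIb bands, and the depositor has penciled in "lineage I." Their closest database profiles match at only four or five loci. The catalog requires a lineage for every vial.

A IIb pattern appears when the PCR amplifies ORF2819 and the genus marker without the other serogroup markers. Lineage I strains usually account for it, but certain lineage III strains produce identical bands. Fruit packinghouses can harbor plenty of lineage III, and these four deposits are singletons, so I cannot copy the penciled label. Another gel would only detect the same gene again.

The Sanger reads give me what I need. I will trim the seven loci, concatenate them in one fixed order, and align them with the same loci from references of all four lineages. Then I will build a neighbor-joining tree with bootstrap support. A vial gets the lineage whose references it clearly joins. If support is poor or individual genes disagree, I will request a genome.

The draft entries will say "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." Evidence on how often this mismatch occurs is thin, so I will not presume either answer. The final entries will give the tree's lineage and the band pattern separately, leaving serotype blank.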